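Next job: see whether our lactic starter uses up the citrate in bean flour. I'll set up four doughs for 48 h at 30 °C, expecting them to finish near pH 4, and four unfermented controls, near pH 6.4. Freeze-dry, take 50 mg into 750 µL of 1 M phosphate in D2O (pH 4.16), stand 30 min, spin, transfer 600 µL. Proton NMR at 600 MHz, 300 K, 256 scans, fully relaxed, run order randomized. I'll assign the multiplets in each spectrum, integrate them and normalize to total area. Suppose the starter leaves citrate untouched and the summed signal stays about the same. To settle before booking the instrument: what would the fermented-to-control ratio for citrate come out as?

I'll follow the citrate from the dough onward. If the starter leaves it alone, I see no likely major sink during fermentation, and it is too involatile to be lost in the freeze-dryer. Any loss of dry matter would concentrate it slightly, but normalizing to total area removes that common factor. Lactate could inflate the denominator, but I've supposed that the summed signal stays about the same.

Extraction is where I could lose it unequally. Some citrate might stay in the pellet with calcium, while two days of acidification might have freed that fraction in the fermented dough. For a large false increase, a substantial share would have to remain insoluble in the controls. However, both powders meet fifteen volumes of acidic, concentrated phosphate, and I'd roughly expect only a few millimolar citrate and calcium. Those conditions favour dissolution in both. Taking 600 µL then samples the same fraction of each extract.

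In the tube, I can't assume identical pH, because phosphate buffers weakly at 4.16, even at 1 M. The controls could settle several tenths of a unit higher, moving citrate's two doublets. That would spoil fixed bins, but I'm assigning each spectrum separately, and protonation doesn't change the area of the methylene signals. Those protons also won't exchange appreciably with D2O.

Finally, iron or manganese released from phytate could broaden the citrate lines. They would have to spread the signal beyond my integration limits to matter. With trace metals, excess citrate and so much competing phosphate, I expect modest broadening with the area largely retained.

I therefore expect a fermented-to-control ratio of about 1, roughly 0.9 to 1.1. I can book the instrument as planned and integrate both doublets, near 2.5 to 2.9 ppm, wherever they fall in each spectrum.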